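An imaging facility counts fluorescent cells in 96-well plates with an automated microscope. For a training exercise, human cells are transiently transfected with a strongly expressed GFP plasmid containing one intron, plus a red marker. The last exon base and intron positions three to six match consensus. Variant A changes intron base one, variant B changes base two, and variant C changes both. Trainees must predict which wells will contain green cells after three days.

**1. Which variants should give green cells?**

Both A and B should give substantial numbers, while C should be dark. With these flanks, silencing takes two hits.

**2. Why does experience with natural genes mislead here?**

Strong flanks probably preserve U1 recognition, and numerous plasmid copies make imperfect splicing visible, whether a microscope or a cytometer does the counting.

**3. How should the negative well be set up?**

Use C, or combine one donor substitution with an altered flank. Because the rule comes from limited flow data, verify darkness against marker-only wells at identical exposure.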